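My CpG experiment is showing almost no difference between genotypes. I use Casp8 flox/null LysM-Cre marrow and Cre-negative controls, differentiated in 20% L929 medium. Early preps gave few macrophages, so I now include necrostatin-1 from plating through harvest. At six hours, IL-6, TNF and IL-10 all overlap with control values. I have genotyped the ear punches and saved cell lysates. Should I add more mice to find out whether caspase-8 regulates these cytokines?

More mice will not help until you fix two things that can hide an effect. Necrostatin-1 dampens much of the cytokine change caused by caspase-8 loss. Your cells may also be undeleted: with one allele already null, a single early excision may kill progenitors and select escapers. Blot those lysates now.

Then rebuild the culture around Casp8 flox/flox LysM-Cre marrow and 100 ng/mL recombinant M-CSF, dropping the L929 medium. This pairing can produce deficient macrophages without any rescue drug, possibly because the second excision comes after the vulnerable stage. Treat Cre-negative flox/flox littermate marrow identically.

Transfer 1.75 million cells into each well of a six-well plate on day 6. On day 7, apply 5 µg/mL CpG with or without 30 µM necrostatin-1, and sample cytokines and LDH after 3, 6 and 12 hours. Without the drug, expect higher IL-6 and TNF and lower IL-10.

Findings elsewhere are inconsistent and the explanation remains unproven, so first confirm adequate yield and deletion, using PCR and immunoblot on the differentiated cells.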